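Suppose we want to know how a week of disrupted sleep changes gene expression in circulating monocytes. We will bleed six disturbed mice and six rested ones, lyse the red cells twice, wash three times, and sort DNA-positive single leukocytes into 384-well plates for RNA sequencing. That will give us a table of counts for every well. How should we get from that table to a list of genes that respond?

Begin by measuring haemoglobin transcripts, because they can survive all that cleaning and turn up in a large minority of wells that pass quality control. If you throw those wells out, you may lose much of your experiment. If you ignore them, and globin takes many reads, you may bias the sleep comparison.

So give every well a score. Take log(normalised counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and average the four values. Write down the raw globin count and its share of the total too, since a positive well may hold almost nothing. Plot these by mouse, plate and sleep group, so you can see whether globin follows the treatment.

If it is negligible, or limited to a few wells, ordinary quality control will do. If it is common and substantial, keep every well with a clear leukocyte identity and enough non-globin reads. Test your monocytes twice, with and without the score as a covariate, because we don't yet know how much that adjustment helps. Then test the globin-free monocytes alone, and build your list from the changes that hold in all three analyses.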